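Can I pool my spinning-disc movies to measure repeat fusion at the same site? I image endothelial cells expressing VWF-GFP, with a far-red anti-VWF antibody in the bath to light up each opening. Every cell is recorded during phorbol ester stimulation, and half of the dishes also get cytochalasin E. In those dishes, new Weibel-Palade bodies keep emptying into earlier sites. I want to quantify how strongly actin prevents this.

Pooling would measure the drug and antibody acting together. Whatever the microscope, bath antibody traps VWF, probably stalling clathrin-mediated retrieval when actin is also disrupted. Cytochalasin alone leaves granules open for minutes without increasing repeat fusion, and antibody alone does little, so your control hides the problem.

Record drug and vehicle again, both with and without antibody, scoring the fraction of repeat fusions from GFP alone. Take the drug's effect from the antibody-free pair. Emptied granules become invisible, so confirm with serial-section electron microscopy, labelling only after fixation.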